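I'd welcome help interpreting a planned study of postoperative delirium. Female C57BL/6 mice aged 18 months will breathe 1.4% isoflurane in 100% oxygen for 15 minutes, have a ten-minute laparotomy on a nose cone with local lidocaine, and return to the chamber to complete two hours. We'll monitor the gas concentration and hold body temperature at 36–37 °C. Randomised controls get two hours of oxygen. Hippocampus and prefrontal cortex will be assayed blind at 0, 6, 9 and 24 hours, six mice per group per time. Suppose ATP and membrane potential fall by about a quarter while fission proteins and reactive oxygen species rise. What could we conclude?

Lower ATP and membrane potential, with more fission proteins and reactive oxygen species, form a coherent picture of mitochondrial stress. One alternative source is systemic disturbance during anaesthesia. To deplete brain ATP by a quarter, however, hypotension, hypoxaemia or hypoglycaemia would have to be substantial. Isoflurane at 1.4% is a moderate dose, usually tolerated for two hours by warmed mice. Oxygen makes hypoxaemia unlikely, while isoflurane lowers cerebral demand, dilates cerebral vessels and tends to raise glucose. Mild hypotension and carbon dioxide retention are plausible but unlikely to dominate, and pressure and blood gases in a few extra mice could document this.

Pure oxygen could itself raise reactive oxygen species, but controls receive the same exposure, so oxygen alone cannot explain the difference.

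The supported conclusion is that anaesthesia plus laparotomy impairs mitochondrial function and increases oxidative stress in the hippocampus and prefrontal cortex of aged female mice at the affected times, with protein changes consistent with increased fission. This is a candidate mechanism for postoperative delirium. The design does not separate anaesthesia from surgery, and showing that fission causes the energy deficit or delirium-like behaviour would require an intervention and behavioural testing.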